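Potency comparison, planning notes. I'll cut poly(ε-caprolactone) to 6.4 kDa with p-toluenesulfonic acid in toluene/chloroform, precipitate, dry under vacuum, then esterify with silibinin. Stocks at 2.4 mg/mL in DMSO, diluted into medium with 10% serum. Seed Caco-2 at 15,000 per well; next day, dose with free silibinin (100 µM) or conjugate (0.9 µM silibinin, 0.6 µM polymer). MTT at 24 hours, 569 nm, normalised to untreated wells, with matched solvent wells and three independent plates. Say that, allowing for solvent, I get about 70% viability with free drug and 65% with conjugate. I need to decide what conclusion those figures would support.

At 0.6 µM, the polymer amounts to roughly 4 µg/mL, against 48 µg/mL of free silibinin. Carrier toxicity would have to remove a third of the signal, yet polycaprolactone is generally tolerated at tens to hundreds of µg/mL. Even 10% residual toluenesulfonic acid would contribute only about 2 µM, negligible against millimolar buffer. The carrier is therefore an unlikely explanation.

DMSO reaches about 2% with free drug and 0.2% with conjugate. The former can depress MTT readings, but separately matched solvent wells largely account for it.

Delivered doses may differ more. Serum binds free silibinin, while the insoluble conjugate will form particles that cells can take up. A 100 µL well holds 90 pmol of conjugated drug against roughly 40 nL of cells, so 5% uptake would give about 100 µM internally. The effect is thus physically plausible, although ester cleavage may be limited within 24 hours.

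The figures would support a similar, modest reduction in MTT signal at about 110-fold less nominal silibinin, indicating much greater apparent potency, possibly through delivery. They would not establish that 65% differs from 70%, or that the IC50 shifts 110-fold. That requires dose-response curves, ideally with unconjugated polymer alongside.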